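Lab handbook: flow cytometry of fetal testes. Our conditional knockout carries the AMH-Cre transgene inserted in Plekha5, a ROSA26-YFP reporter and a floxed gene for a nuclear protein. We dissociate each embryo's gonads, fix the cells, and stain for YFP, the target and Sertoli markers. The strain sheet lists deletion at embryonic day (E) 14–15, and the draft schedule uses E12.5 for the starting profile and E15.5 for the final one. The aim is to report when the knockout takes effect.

1. Reschedule to E11.5, E12.5, E13.5 and E14.5. Published dates show only that deletion has happened by then. This driver can label essentially all Sertoli cells by E12.5, so documenting onset requires earlier samples.
2. Sex E11.5 embryos by PCR, because cords have not formed. Do not presume this stage is negative.
3. Set YFP gates on Cre-negative embryos, since E12.5 mutants may already be positive. Include Cre-positive reporter embryos with wild-type target alleles to show labeling without knockout effects.
4. Gate Sertoli cells with target-independent markers. GATA4 and WT1 also label other somatic cells, so verify the labeling within cords on sections.
5. For each embryo, calculate YFP-positive Sertoli cells over all Sertoli cells, then protein-negative YFP-positive cells over all YFP-positive cells. Protein can outlast labeling by about a day.
6. Confirm target excision by PCR on sorted fetal YFP-positive cells, because YFP reports only its own locus.
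7. Report each transition as an interval, or as "by" the first stage if already complete.

Evidence is limited and other labs' results are mixed, so check this timing in our colony.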